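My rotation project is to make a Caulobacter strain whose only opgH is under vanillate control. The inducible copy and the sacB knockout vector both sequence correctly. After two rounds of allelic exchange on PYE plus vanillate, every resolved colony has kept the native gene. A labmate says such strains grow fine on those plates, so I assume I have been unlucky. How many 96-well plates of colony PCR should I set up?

Most people would scale up the PCR, but I would change the medium first. Construction of this strain can fail in PYE, leaving a yield near zero. Your labmate is describing an established strain, whose health does not tell you whether cells survive being engineered there.

Repeat the exchange at 30°C in M2G minimal medium containing 0.5 mM vanillate. Use it in every tube and plate, from recovery after transformation through integrant selection, outgrowth, sucrose selection and patching, because nobody knows which stage is sensitive. Expect colonies in three to five days.

A quarter of one PCR plate is enough. Check 24 sucrose-resistant, kanamycin-sensitive clones with primers beyond the homology arms. If none has the deletion, its frequency is probably under 12%, and you should review the medium and complementation before picking more. Confirm that any hit needs vanillate. You can then grow it in PYE with inducer, returning to M2G for later constructs.

PYE's low osmolarity is the suspected cause, but that is unproven, so simply salting your PYE is not an established shortcut.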